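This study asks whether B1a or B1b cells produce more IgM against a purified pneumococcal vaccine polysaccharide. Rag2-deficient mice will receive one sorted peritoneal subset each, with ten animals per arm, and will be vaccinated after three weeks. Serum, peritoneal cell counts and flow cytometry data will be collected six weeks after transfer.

The primary analysis will relate each animal's specific IgM to its recovered B1a number and, separately, its B1b number, using scatterplots and Spearman correlations within and across arms. B1 cells will be gated independently of CD5 before being split, and each number will equal live lavage cells × subset fraction of live cells. B1a recipients can come to harbor both populations, so comparing arms or normalizing to total B cells may conceal a true difference. Because published findings are sparse and inconsistent, we will first verify whether composition shifted in our animals.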